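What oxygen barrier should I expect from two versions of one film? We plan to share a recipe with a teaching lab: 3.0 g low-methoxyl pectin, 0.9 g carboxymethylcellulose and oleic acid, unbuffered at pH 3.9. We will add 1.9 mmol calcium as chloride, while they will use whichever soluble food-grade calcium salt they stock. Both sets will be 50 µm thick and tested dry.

Best answer: You have matched the active ion but left its companion unspecified. Companion ions differ in how readily they take up protons, so in an unbuffered mixture they can leave a polymer with quite different numbers of charged binding sites.

Your chloride batch should land near pH 3.5, with half the pectin carboxyls ionized. If they use acetate or propionate, theirs should reach 4.4–4.8 and may pass less oxygen, which you could mistake for better technique.

The counter-ion can matter even at equal calcium, probably because more carboxylates mean more crosslinks. Specify 354 mg anhydrous calcium propionate for both labs. As others report mixed outcomes, have each lab also cast replicates with 211 mg anhydrous chloride, record the pH, and compare permeance multiplied by thickness.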